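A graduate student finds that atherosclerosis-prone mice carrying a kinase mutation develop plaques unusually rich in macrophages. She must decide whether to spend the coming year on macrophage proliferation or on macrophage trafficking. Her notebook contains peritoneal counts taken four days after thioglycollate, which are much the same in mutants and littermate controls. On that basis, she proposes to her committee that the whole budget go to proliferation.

Question 1. Do her counts justify dropping trafficking?

They do not. A population near steady state equals its influx divided by its per-cell loss rate. Cells that arrive half as fast and leave half as readily give the same total, so a substantial migration defect could go unseen. This explanation is plausible, although its frequency is unknown. She could be discarding the very process that keeps macrophages in her plaques.

Question 2. What should she do before allocating the money?

She should provoke exit over a short window. First she confirms that her lipopolysaccharide (LPS) clearly lowers control counts, and she chooses equivalence margins. For 80% power, she needs roughly 32s²/(ln Q)² mice per arm, with s the pilot standard deviation of natural-log counts and Q the fold difference in retention worth detecting.

She injects 1 mL of 4% thioglycollate intraperitoneally and, on day 4, randomizes each genotype to LPS (1.25 µg in 250 µL) or PBS by the same route. Four hours later, she lavages and counts live F4/80-positive macrophages, leaving out eosinophils. Retention is the LPS geometric mean over the PBS geometric mean, and Q is mutant retention over control retention. Exponentiating the genotype-by-treatment interaction from a model of log counts supplies Q and its confidence interval.

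However that turns out, she also runs transwells from about six LPS-unexposed mice per genotype. Each 5 µm insert receives 100,000 cells in serum-free medium with 0.5% BSA, above either no chemokine or 10 ng/mL MCP-1. She counts the undersides at 18 hours and compares genotypes within each condition, since fold responses can conceal uniformly sluggish cells.

Question 3. How should the results direct her year?

An interval for Q wholly above 1, together with reduced transwell migration, makes trafficking worth funding, though its role in plaques still needs testing. If both assays' intervals fall within her margins, favoring proliferation is reasonable. Anything else leaves trafficking open. Conflicting assays call for viability checks, LPS-induced cytokines, or tracking labeled cells to draining nodes, because death, adhesion, clotting, and LPS sensing also influence recovery.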